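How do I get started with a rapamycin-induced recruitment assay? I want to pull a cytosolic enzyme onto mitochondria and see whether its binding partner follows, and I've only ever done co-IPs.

Anchor FRB on mitochondria, fuse FKBP to your enzyme, and image the partner in a separate colour before and after adding rapamycin. I'd start in flat, easily transfected cells such as U2OS or HeLa.

- Make three constructs: FRB-BFP with an N-terminal TOM20 targeting segment, mCherry-FKBP-enzyme and GFP-partner. Addgene has suitable backbones. Tag the ends that worked in your co-IPs.
- Transfect in glass-bottom dishes at roughly 2:1:1, since the anchor needs to be in excess. Image the next day, choosing cells with dim partner signal and normal mitochondria.
- Record a two-minute baseline at 37°C, add rapamycin to 200 nM, and image every 15 seconds for 15 minutes. Predilute it in warm medium so it mixes quickly. The enzyme should move within a few minutes.
- Include DMSO, mCherry-FKBP without enzyme, and GFP without partner. Check bleed-through with single-colour cells, because it looks just like co-recruitment.
- Measure the mitochondrial to cytosolic ratio using the anchor as a mask, in about 20 cells in each of three experiments.

If only the enzyme moves, try swapping bait and prey or moving the tags. A transient partner can still stay diffuse, and replacing its GFP with tetrameric Azami-Green may trap it by letting it bind several anchored enzymes at once. In that case, check for puncta before rapamycin, and run the tag alone and a binding-defective partner as controls.

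Co-recruitment shows association in cells, though it could be indirect. For an endogenous partner, fix after 15 minutes and immunostain. If mTOR inhibition would affect your proteins, use the rapalog AP21967 with FRB T2098L.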